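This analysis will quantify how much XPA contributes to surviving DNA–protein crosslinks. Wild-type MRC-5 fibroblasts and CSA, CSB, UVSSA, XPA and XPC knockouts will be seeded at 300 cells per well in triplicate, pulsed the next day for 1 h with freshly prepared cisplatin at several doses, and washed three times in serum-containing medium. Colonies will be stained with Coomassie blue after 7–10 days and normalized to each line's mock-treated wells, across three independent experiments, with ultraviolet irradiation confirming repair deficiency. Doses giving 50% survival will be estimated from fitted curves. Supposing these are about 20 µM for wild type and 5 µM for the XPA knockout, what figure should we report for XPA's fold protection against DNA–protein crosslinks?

Colony survival reflects all the lethal damage an agent causes, so a shift can be assigned to DNA–protein crosslinks only if they account for the difference in killing. Roughly 90% of cisplatin adducts are intrastrand DNA crosslinks, while interstrand and DNA–protein crosslinks each make up a few percent at most. XPA is essential for the nucleotide excision repair that removes intrastrand adducts. Its loss could therefore produce the entire shift even if it played no part in handling protein crosslinks. Neither mock normalization nor the ultraviolet control separates these lesions.

We will report 20/5, or about fourfold, as XPA's protection against cisplatin, and give no figure for DNA–protein crosslinks from these data.

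To address that question, we will repeat the panel with formaldehyde. It also forms some DNA–DNA crosslinks, but protein crosslinks are a far larger share of its damage. We will check the pattern with 5-aza-2′-deoxycytidine, which traps DNMT1 on DNA, and measure crosslink removal directly by potassium–SDS precipitation.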